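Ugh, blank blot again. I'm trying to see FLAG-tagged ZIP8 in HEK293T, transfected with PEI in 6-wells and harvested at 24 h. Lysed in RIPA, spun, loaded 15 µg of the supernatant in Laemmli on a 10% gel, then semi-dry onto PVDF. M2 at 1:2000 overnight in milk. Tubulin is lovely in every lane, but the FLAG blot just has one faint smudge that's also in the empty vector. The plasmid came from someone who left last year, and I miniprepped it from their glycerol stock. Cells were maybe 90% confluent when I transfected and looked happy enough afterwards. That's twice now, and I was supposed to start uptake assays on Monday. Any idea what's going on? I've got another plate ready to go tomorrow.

My best bet is aggregation, if you boiled the samples, since multipass proteins like ZIP8 clump while tubulin survives. Next I'd suspect the plasmid, then transfection.

- Mix leftover, unheated lysate with Laemmli and DTT. Give half 30 minutes at 37°C and half 45 minutes at room temperature, since even 37°C can be too warm for some transporters. Load 30 µg of each, keep the stacker on for transfer, and expect broad glycosylated bands from about 50 kDa upwards.
- Send the plasmid for whole-plasmid sequencing today. Check the tag's position, as FLAG ahead of ZIP8's signal peptide can be cleaved off.
- Tomorrow, transfect at 70 to 80% confluence if possible, with GFP and known FLAG control wells, and harvest at 48 hours. Poor GFP implicates transfection, while good GFP with a blank FLAG control points to detection.

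If it's still blank, try anti-FLAG immunofluorescence. Treat Monday's uptake as a pilot against empty vector.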